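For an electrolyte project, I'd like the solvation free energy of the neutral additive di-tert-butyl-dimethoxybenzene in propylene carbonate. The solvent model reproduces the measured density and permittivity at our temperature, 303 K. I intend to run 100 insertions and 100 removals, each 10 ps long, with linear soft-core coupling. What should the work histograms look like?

One might first doubt the solvent model, but its density and permittivity are reassuring. Consider instead the mismatch between a quick drive and a collective response. Where many particles must move aside together, they can trail the drive and then shift irreversibly, so reversing the process doesn't retrace it.

That happens when bulky molecules are grown in water. For propylene carbonate it is only my suspicion, but I'd expect solvent caught within the additive to push insertion work well above negated removal work. The histograms may hardly touch, leaving the free energy poorly determined.

To find out, compare a small linear pilot with one that combines soft cores and enveloping distribution sampling. Call the decoupled state A and the coupled state B, and record the equilibrium mean μ and standard deviation σ of ΔU = U_B − U_A in each. Let the offset follow (1−λ)μ_A + λμ_B, and try a smoothness of s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Because s is negative, ΔU is made to chase the offset, which should clear space earlier and bring the histograms closer. If they still barely overlap, lengthen the switches. Include the offset's contribution in every work value, and add μ_B to the A-to-B Bennett estimate.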